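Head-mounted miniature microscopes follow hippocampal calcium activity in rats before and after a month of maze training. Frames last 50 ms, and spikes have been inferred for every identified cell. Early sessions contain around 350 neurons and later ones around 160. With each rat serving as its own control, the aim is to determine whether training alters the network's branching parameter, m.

If each frame's activity begets m times as much in the next, plus input, regression across k frames gives slope m^k. Random spike loss merely multiplies this by a constant, b. Summing fixed cells into slow frames can also steepen the decay, so losing cells lowers fitted m, even within one rat.

Therefore fit b·m^k to many random subsets of increasing size in every session. Blind to session, pick one count where estimates plateau, tentatively at least 125. Report and omit sessions falling short, and compare averages over draws at that count.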